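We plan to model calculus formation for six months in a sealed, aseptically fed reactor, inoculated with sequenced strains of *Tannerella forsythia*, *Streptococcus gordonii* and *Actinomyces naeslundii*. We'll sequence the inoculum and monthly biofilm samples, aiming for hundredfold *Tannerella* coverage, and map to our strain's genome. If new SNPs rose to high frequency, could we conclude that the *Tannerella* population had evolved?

Random sequencing error is the usual objection, but at that depth it won't produce high-frequency variants in successive samples.

Your design does resemble a troublesome one, since you are following one member of a changing community through a single reference. If a close relative takes over the mapped reads, replacement looks like evolution. In ancient calculus, *Candidatus* Tannerella abscondita maps to *T. forsythia*, inflating SNP counts and, because it lacks prtH and forsylisin, suggesting that virulence came later. Those samples need assembly and average nucleotide identity before interpretation.

Your reactor, though, contains a characterized strain whose only companions belong to other phyla. Neither can stand in for it across the genome, however abundant they become. Reference mapping is well suited to this. Call variants with your ordinary quality filters, compare them with the inoculum, and report the rising alleles as evolution within *T. forsythia*.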